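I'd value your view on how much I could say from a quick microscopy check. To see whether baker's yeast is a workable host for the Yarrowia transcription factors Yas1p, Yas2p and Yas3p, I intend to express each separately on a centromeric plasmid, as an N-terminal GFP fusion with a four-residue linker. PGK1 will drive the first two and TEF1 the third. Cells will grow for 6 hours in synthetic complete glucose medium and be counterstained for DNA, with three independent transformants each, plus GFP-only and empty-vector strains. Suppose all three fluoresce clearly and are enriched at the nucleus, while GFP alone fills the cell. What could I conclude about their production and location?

GFP localisation is well established for baker's yeast's own proteins. It relies on the gene being translated correctly, the fluorophore maturing, and the host recognising the protein's targeting signals. These Yarrowia factors should meet those needs: both yeasts use the standard genetic code, nuclear import machinery is well conserved, and six hours of aerated growth in glucose suits both promoters and GFP maturation.

The N-terminal tag and short linker could mask a targeting signal or alter stability. Masking matters most for signal peptides and mitochondrial presequences, which must lie at that end, whereas nuclear signals generally work from internal positions. Interference would also more likely prevent nuclear enrichment than create it. To mislead here, the tag would have to concentrate all three proteins in a compartment that GFP alone does not favour, which is unlikely.

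Because GFP is translated first, truncated or cleaved products could also fluoresce. However, liberated GFP would fill the cell like the control, so it cannot explain the enrichment. An anti-GFP blot would be needed only to claim that the products are entirely full length.

The supposed result would support the conclusion that baker's yeast produces all three as GFP fusions and that each accumulates at the nucleus in glucose medium without needing its Yarrowia partners. That is a sound basis for proceeding with this host. It would not yet establish DNA binding or transcriptional regulation, and brightness would not rank native expression levels, particularly with different promoters.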